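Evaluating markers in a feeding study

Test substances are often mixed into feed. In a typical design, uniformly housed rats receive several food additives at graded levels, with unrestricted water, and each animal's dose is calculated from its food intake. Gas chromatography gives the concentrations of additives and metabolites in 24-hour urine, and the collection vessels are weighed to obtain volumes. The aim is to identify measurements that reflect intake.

Begin with concentration as measured. Daily output, calculated as concentration × volume, looks more rigorous but can track dose less well for most of a panel. Weighing cannot account for urine that never reached the vessel, and daylong sampling under uniform conditions probably leaves little dilution to remove. Lipophilic analytes are especially liable to lose. Polar metabolites may lose too, or gain mere hundredths in R², so a mediocre fit is poor evidence of dilution.

Because support for these magnitudes is limited, test each analyte. Establish whether volume varies among diets, in which case conversion also changes the signal. For detected results, subtract group means from log concentration and log volume, then regress the concentration deviations on the volume deviations. Only a slope below −0.5 means that output has less log-scale scatter.

Next, fit both measures to intake in the same rats and bootstrap within diet groups. Adopt output if the interval for the R² difference shows a convincing gain. Check for a plateau at high intakes as well. Excretion fractions require output whatever the fit.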